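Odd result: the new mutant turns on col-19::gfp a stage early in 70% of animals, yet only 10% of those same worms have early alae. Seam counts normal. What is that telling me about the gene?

My best bet is that the gene restrains part of the adult program, with col-19 more sensitive to its loss than alae formation is. Normal seam counts argue against skipped L2 divisions and point to a later role. There are four main possibilities.

1. It is a weak precocious mutant. A little early LIN-29 could activate col-19, while alae need enough activity in time for the molt. A null allele or RNAi in the mutant should then raise the alae frequency.

2. It acts mainly in hyp7 or on collagen expression. Alae come from the seam, so check which cells are green. Signal confined to hyp7, with normally timed seam fusion by ajm-1::gfp, would support a tissue-specific role.

3. It affects the transgene. Check endogenous col-19 by qPCR or smFISH in staged larvae, and compare the outcrossed mutant with the parental reporter strain.

4. A reporter is suppressing the alae. Some multicopy hypodermal reporters, including scm::gfp, do this in lin-42 nulls. That may not apply to col-19::gfp or your mutant, so compare alae by DIC in mutants with and without your reporters, including any seam marker. If they differ, use the unmarked frequency.

First, rescore early to mid L4 animals staged by vulva and gonad, searching the whole seam, because short alae patches are easily missed. Note when GFP appears, since onset after the L3 molt would be too late to accompany early alae. Then try lin-29 RNAi. Loss of early GFP would suggest that the gene acts through LIN-29, whereas persistence, with GFP reduced in control adults, would suggest a downstream or parallel role.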